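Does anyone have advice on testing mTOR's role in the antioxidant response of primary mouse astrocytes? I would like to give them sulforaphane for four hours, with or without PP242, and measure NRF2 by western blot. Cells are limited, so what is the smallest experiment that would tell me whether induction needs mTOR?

Run Torin1 beside PP242 and vehicle, adding rapamycin and serum and amino acid deprivation as cells allow, each with and without sulforaphane. Confirm inhibition by blotting phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473.

In HEK293T cells at normal oxygen, only PP242 among these treatments prevents drug-induced NRF2 accumulation, so using it alone can mislead. An off-target action is likely, although stronger mTORC1 inhibition is possible. Labs get differing results, and astrocytes need their own check. Credit mTOR only if Torin1 also blocks induction and a genetic test agrees.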